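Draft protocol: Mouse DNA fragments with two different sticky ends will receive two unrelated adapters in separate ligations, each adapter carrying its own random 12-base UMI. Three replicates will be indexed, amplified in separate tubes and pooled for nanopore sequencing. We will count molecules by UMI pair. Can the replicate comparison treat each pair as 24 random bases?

Comments: PCR chimeras between replicates can't form, since pooling follows amplification.

Adding the lengths of two labels assumes that neither derives from the other, which can fail when a strand's ends pair up. In single-adapter Tn5 libraries barcoded by droplet PCR, most dual-barcode reads normally carry one UMI twice, probably because an untagged end folds back and copies the tagged one.

That route needs complementary adapters and an end still awaiting its tag. Here the adapters are unrelated, and each end gets its UMI by ligation before amplification. The draws are independent, so proceed:

1. Orient the reads by adapter and extract both UMIs.
2. Join them into one 24-base identifier.
3. Cluster with the usual allowance for sequencing errors, and compare counts across replicates.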